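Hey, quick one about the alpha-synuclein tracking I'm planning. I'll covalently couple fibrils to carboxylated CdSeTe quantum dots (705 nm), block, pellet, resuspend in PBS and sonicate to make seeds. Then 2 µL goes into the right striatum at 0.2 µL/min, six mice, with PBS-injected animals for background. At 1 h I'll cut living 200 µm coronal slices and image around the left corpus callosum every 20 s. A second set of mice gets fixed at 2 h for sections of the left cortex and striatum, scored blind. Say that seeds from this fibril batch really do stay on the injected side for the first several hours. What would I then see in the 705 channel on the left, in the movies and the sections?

The 705 channel follows the dots whether or not they're attached to a seed, so my first thought is whether free dots could light up the left side. They would have to get through your preparation and then travel somewhere the seeds don't. Pelleting the fibrils should leave most uncoupled dots in the supernatant, and the amide linkage should hold for those few hours.

Any stragglers are still roughly 15–20 nm across and diffuse slowly through brain tissue, perhaps a few hundred micrometres in two hours, while the midline is around two millimetres away. A leak into the ventricle could take them farther, but it would carry small seeds too, and you're supposing those stay put.

So I'd expect the left side to look like your PBS animals. The movies should show no convincing dot-bright particles travelling along the callosum, and blind counts in the left cortex and striatum should be at background, with some autofluorescent specks in both groups. The bright signal should be around the right injection site and needle track.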